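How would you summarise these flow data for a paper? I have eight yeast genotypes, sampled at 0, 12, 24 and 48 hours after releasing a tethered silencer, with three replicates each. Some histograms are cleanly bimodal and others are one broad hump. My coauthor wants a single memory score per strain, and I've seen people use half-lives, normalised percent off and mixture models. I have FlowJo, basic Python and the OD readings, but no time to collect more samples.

I'd plot percent off against time for each strain, and give your coauthor retention at 24 hours, meaning percent off at 24 hours divided by percent off at time zero. It needs no model and works with the data you have. If most strains have bottomed out by then, use 12 hours for all of them.

- In FlowJo, gate single cells and set one off threshold per run, ideally at the 99th percentile of a nonfluorescent control. Failing that, use a fully silenced time zero sample. Export the percentages and median fluorescence.
- Calculate retention within each replicate and show all three points with the mean. Report starting percent off alongside, and overlay the time zero histograms. If a strain starts clearly brighter than wild type, report an initial silencing defect and leave it unscored, since dividing cannot correct for a different starting state and a small denominator makes the ratio meaningless.
- For broad humps, percent off only means the fraction below your threshold, so show the medians too. Move the threshold modestly each way and check that the ranking holds.
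- Convert OD to doublings by summing log2 of the fold increase between dilutions, and replot against generations. Slow growers can appear to remember better simply because they have divided less.
- Compare log retention with wild type by ANOVA and Dunnett's test, treating cultures as replicates and including day as a block if they were run separately.

If the curves cross or differ mainly in their tails, a better single score is the area under the normalised curve, calculated by the trapezoid rule and divided by 48 hours. I'd skip half-lives, because four points constrain a lag, decay and plateau poorly. Mixture models are useful for cleanly bimodal samples, but will split a single hump into two populations that may not exist.

For the figure, show representative stacked histograms on a shared axis with the threshold marked, then the time courses and the scores. That lets readers distinguish switching from gradual derepression, which no single number captures.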